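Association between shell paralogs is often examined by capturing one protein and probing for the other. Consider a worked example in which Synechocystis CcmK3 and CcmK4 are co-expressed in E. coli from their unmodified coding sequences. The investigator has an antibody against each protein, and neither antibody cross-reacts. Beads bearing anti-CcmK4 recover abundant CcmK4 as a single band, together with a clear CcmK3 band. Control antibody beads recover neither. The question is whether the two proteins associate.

The result can be read in the ordinary way, as evidence of association. Extra care is needed when this pair carries affinity tags, since a C-terminal tag on CcmK4 appears to bring proteolysis and tags at matching ends can weaken the partner signal. Here both proteins are unmodified and are recognised directly by antibodies. There is no tag position to optimise, and no further constructs are needed.

The analysis follows the usual order. First, confirm that the bait was recovered intact, as the single strong CcmK4 band indicates. Second, compare the partner band with the control beads at equal loading and exposure. Its absence from the control argues against nonspecific binding. Third, repeat the capture with independent cultures, running the input beside each eluate.

The conclusion is that CcmK3 co-purifies with CcmK4 from E. coli. Band intensities from different antibodies do not give a subunit ratio. Showing that both proteins occupy one hexamer requires isolating that species by native mass spectrometry and dissociating it, while incorporation into native shells remains a separate question.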